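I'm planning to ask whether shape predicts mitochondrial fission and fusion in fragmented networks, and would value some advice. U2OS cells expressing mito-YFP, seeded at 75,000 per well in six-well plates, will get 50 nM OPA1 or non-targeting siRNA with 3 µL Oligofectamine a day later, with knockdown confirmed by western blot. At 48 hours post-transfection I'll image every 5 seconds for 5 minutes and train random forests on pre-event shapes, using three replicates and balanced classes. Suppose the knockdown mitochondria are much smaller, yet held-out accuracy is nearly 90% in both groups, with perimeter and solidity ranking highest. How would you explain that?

A random forest learns what distinguishes events within its training population. Perimeter captures how much tubule is available to divide, while low solidity reflects bends, branches and constrictions. OPA1 depletion reduces inner-membrane fusion and shifts sizes downward, but leaves the fission machinery in place.

It can also impair membrane potential and respiration, so might the forest be reading damage? That is a poor explanation here, because your non-targeting cells, given a routine mild transfection, yield the same accuracy and leading features.

The simplest explanation is that the relationship between shape and fate survives fragmentation. Within each population, relatively long, irregular mitochondria probably tend to divide, while small, compact ones tend to fuse.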